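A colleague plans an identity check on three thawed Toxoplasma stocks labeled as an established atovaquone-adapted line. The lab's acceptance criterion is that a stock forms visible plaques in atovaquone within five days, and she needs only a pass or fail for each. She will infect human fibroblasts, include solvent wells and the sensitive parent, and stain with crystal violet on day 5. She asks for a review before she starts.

The schedule fits the question. An early endpoint misleads when empty treated wells are taken to mean that the parasites died, or that two strains survive equally poorly. An RH-derived TgMSH1 mutant and its parent, for example, both leave atovaquone wells blank at days 5–7 yet differ severalfold by day 12.

Her criterion, however, is plaque formation within five days, which atovaquone-adapted lines can achieve. A stock that produced its first plaques in the second week would still fail, so further incubation could not alter any verdict.

She should seed equal numbers of parasites, allow 4–5 hours for invasion and replace the medium with drug or matched solvent. On day 5 she should fix with 100% methanol and stain. Plaques in the solvent wells confirm a viable inoculum, and blank treated wells of the parent confirm that the drug is active. With those controls in order, she should pass each stock that has plaques in atovaquone and record the others as failing the five-day criterion.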